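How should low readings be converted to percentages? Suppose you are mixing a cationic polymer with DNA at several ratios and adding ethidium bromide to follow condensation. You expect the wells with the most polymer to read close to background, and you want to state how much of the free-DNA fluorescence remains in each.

Possible trouble: Subtracting dye alone assumes that the polymer has no effect on the background. Some PEG-grafted poly(N-isopropylacrylamide) copolymers with short polylysine blocks can cut that background by about a quarter without any DNA. If that also happens in your complexes, you will subtract too much and miss some accessible DNA. Other polycations may or may not behave this way.

Check: On a single plate, measure dye alone, free DNA with dye, and each working concentration of polymer with dye but no DNA. Weigh any change caused by the polymer against both the net free-DNA signal and the remainder you intend to report.

Correction: Subtract from each sample the polymer-plus-dye reading at its own concentration, then divide by free DNA minus dye alone. This is practical, but has not been shown to be more accurate. Clearly negative results mean that the blank removes too much, while positive ones do not prove it right.

Decision: Apply the correction if the change is appreciable against either signal. If it is trivial against both, subtract dye alone.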